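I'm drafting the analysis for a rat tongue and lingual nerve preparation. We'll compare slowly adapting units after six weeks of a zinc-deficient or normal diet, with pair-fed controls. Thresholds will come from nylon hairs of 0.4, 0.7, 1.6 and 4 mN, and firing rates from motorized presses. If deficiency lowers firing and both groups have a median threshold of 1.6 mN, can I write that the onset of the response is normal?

Consider what that shared number would stand for. When a stimulus is offered only in fixed sizes, the first effective size is an upper bound on the true requirement. Two groups can share a bound while lying far apart beneath it.

In your series, 1.6 means anything above 0.7 and up to 1.6 mN. Control units could center on 0.8 and deficient ones on 1.5. You would then call a nearly doubled threshold normal, and seek another explanation for spikes lost through it. This is a probable weakness of filaments in skin recordings, and I'd suspect it in tongue without assuming it.

Equal medians with lower firing would leave the onset undetermined, so write only that the hairs detected no change. To go further, add a continuous, feedback-controlled ramp on the same units and measure force at the first spike. Skin protocols start at 0 to 100 mN over 10 seconds, but units this sensitive call for piloting a much gentler rise. Use the same tip and rate for both diets, and don't pool the results with the hairs. Call onset normal only if the confidence interval for the ramp difference leaves no room for an important shift.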